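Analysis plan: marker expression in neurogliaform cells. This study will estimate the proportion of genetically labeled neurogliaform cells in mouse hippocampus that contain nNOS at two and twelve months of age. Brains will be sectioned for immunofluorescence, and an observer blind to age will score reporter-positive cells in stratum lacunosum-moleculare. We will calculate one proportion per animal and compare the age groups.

Conventional scoring of somata after prolonged 4% paraformaldehyde fixation risks classing nNOS-expressing cells as negative. In the long-range inhibitory neurons of mouse hippocampus, 48 hours of such fixation yields about one third positive somata, compared with about three quarters after brief 1% fixation. How far this carries over to neurogliaform cells is unsettled, so we adopt the lighter treatment as a first choice and will check its background.

**Preparation.** All brains will be drop-fixed in 1% paraformaldehyde for the same interval, shorter than 24 hours. Sections of 50 µm will receive rabbit anti-nNOS (Cayman 160870, 1:1000).

**Outcomes.** The primary outcome will be positive somata divided by all labeled somata. A secondary outcome will add cells stained only in their dendrites. Signal must lie within the reporter outline.

**Controls.** No-primary sections and, if obtainable, nNOS-knockout tissue will define background. CA1 pyramidal cells will not serve this purpose, as they may also stain.

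**Decision rule.** Archived brains given long 4% fixation will be excluded, and the age comparison will use only the lightly fixed series.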